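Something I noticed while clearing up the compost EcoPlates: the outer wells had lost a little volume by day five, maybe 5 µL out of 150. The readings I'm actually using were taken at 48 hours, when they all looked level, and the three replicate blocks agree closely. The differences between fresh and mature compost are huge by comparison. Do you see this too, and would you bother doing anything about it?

A little evaporation from the outer wells is normal after five days, and I wouldn't do anything about it for these data. You lost about 3% of the volume, and the loss at 48 hours would have been smaller still. With closely agreeing blocks and such large differences between composts, you can use the readings as they are.

Small losses also matter less than you might expect in a plate reader. As water evaporates, the dye becomes more concentrated while the vertical light path gets shorter, so the two effects largely cancel.

If you ever need readings at five to seven days to catch slowly used substrates, keep the lidded plates in a loosely closed box with a damp paper towel, away from the incubator fan. For another 48-hour run, your current setup is fine.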